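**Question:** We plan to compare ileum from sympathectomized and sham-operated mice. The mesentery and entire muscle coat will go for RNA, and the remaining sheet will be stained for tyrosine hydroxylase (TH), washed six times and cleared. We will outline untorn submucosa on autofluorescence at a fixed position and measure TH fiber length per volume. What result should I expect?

**Best answer:** Repeated washing of anything layered makes me ask what might come loose, because lost material can look like destroyed material. On printed gene-delivery arrays, rinsing can contaminate neighboring spots, possibly by shifting vector or loosely attached cells.

In whole cleared gut, the outer muscle can slip off unnoticed with the myenteric plexus, imitating denervation. There you would verify both plexuses in 3D and trim away the nerve bundles lying against the wall.

That artifact needs a muscle coat that some samples keep and others lose. Yours will all have gone for RNA, along with the mesentery, and you are knowingly measuring submucosa. Since most of its TH fibers are sympathetic, expect less fiber length after successful sympathectomy, and go ahead with your usual outline.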